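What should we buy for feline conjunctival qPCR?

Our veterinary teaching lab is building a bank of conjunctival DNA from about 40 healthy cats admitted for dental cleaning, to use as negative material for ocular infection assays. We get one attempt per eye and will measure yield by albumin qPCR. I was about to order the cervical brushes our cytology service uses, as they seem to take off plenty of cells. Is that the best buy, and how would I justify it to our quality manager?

Buy small flocked swabs, plus enough brushes for a validation. From eyes like these, the gentler device should give you something like five times the host DNA. Roughness is misleading because it says little about how well a tip contacts the conjunctival sac, holds scant material or lets go of it in the tube.

That expectation has a slim evidence base and may shift with a smaller brush or another kit, so give your manager local data. Randomise the swab to the left or right eye and brush the other, leaving out any cat with inflammation or a positive infection test. The number needed for 80% power is about 8 × (SD/difference)² + 2, using the SD of paired differences and the smallest Ct gap you care about.

Put everything through your routine workflow and run albumin in duplicate alongside standards. Take ΔCt as brush minus swab for each cat, inspect for normality, and run a paired t-test. Report (1 + E)^(mean ΔCt) as the fold advantage, with E = 1 at 100% efficiency. Finally, check for inhibition: a tenfold dilution should add about 3.3 cycles for either device.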